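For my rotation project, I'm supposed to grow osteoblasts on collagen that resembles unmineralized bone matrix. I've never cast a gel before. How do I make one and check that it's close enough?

I'd make a collagen I gel and then compress it. Unmineralized bone matrix, or osteoid, is densely packed fibrillar collagen, whereas an ordinary gel is over 99% water. Plastic compression gets you much closer without special equipment.

Start with acid-extracted rat-tail collagen and keep everything sterile and on ice. For 5 mL at 2 mg/mL from a 4 mg/mL stock, combine 0.5 mL of 10x MEM, 1.8 mL of water and 2.5 mL of collagen. Add 1 M NaOH a few microliters at a time, mixing without bubbles, until it turns salmon pink. Confirm pH 7.2 to 7.6 on a strip and top up with water. Cast 1 mL per well in a 24-well plate and set at 37 °C for 30 to 60 minutes.

Lift each gel onto nylon mesh over sterile filter paper, cover it with another mesh and a glass slide, and apply about 20 to 30 g for five minutes. Move the sheet straight into medium, carrying it on the mesh so it doesn't fold. Seed around 10,000 to 20,000 cells per cm² on top, since osteoblasts normally sit on osteoid. Embed them after neutralization instead if you're studying the transition to osteocytes. Uncompressed gels are easier if you only need a fibrillar surface.

If you also need bone's long, thick bundles, use polyethylene glycol (PEG), which crowds collagen together as it assembles. Mix the neutralized collagen 1:1 with about 400 mg/mL 8 kDa PEG in PBS, cast double the volume, set for an hour at 37 °C and wash twice with PBS. Pilot a few PEG concentrations and check that the bundles survive compression. Bundling also stiffens gels, which can affect your cells.

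Practice on a few cell-free gels and use these to check density. Collagen input divided by compressed wet weight should be roughly 10%, a reasonable approximation, although real osteoid is denser and more ordered. If yours is much lower, repeat with fresh paper. Check fiber uniformity, width and length by confocal reflectance or second harmonic imaging, ideally beside a decalcified bone section.

Then check viability at day one and alkaline phosphatase at days 7 to 14. For mineralization, add 50 µg/mL ascorbate and 2 to 5 mM beta-glycerophosphate, and stain with alizarin red at three to four weeks. Include a cell-free gel, because collagen can retain dye and accumulate mineral by itself.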